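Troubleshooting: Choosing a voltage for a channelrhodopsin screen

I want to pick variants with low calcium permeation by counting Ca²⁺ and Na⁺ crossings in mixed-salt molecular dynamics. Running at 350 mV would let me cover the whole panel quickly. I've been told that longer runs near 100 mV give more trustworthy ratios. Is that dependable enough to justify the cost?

High voltage can hide calcium preference, so you might select a variant that admits too much calcium. Simulated CaV1 is strongly selective at 100 mV and unselective at 200 mV. Lowering the voltage helps there, but channelrhodopsins may have another threshold, and even 100 mV need not reproduce cellular ratios. Run the parent and shortlisted variants at 350 mV and at 100 mV or below, matching effective voltages across variants. Put confidence intervals on each ratio. Unless the two voltages agree within tight intervals, rank the panel using longer low-voltage runs.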